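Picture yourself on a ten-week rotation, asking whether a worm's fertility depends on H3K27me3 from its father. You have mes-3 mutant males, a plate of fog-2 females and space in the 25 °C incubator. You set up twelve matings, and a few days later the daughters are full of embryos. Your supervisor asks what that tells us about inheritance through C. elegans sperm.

Repeat the cross with mes-3/+; fem-2(ts) mothers before you answer. Feminize them by shifting the preceding generation to 24 °C as L4s, then mate and rear offspring at 15 °C, using heterozygous fathers as controls. Both maternal mutations are reportedly needed for the sterility, so choosing fog-2 females may have erased it, and extra warmth need not help. Could the daughters' good mes-3 copy explain their fertility? Consider that last, because from sensitized mothers even heterozygotes are mostly sterile. The background requirement has little comparative support, so run both designs together.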